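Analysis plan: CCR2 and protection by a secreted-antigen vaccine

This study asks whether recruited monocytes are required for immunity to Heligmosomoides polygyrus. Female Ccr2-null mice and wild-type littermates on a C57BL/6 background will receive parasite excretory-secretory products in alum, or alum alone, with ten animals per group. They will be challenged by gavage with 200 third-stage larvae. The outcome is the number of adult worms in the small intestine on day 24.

The primary analysis will not depend on alum-only knockouts. These mice can die with intestinal haemorrhage on days 7–9, as larvae return to the lumen, although vaccinated knockouts survive and clear infection. Losing that group would make a genotype-by-vaccine interaction impossible to estimate.

1. We will first challenge a few unvaccinated knockouts. Evidence on mortality is sparse, and the risk may vary with colony, microbiota and dose.

2. Humane endpoints will be agreed before any challenge. Weight, pallor, posture and faecal blood will be checked closely on days 6–10. Every death or cull will be dated and the intestine inspected.

3. If the pilot shows mortality, alum-only knockouts will be sampled on day 5 or 6, alongside additional matched mice from the other groups. This measures establishment and cell recruitment. It cannot measure expulsion, because vaccinated and control burdens remain similar at day 7. Any dose reduction will apply to all groups and require another pilot.

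4. The primary estimate will be the day 24 mean burden in vaccinated knockouts minus that in vaccinated wild types, with a 95% confidence interval. Alum-only wild types will establish that the challenge worked.

5. Protection will be calculated as 1 − (vaccinated mean / control mean), with any wild-type denominator identified. The interaction will be tested only if all four groups reach day 24 largely intact.

6. Survival will appear beside burdens. A lost group will be shown as unavailable, never as zero, and counts from a few survivors will be flagged as potentially biased.

7. We will verify that intestinal monocytes are reduced and search the gut wall for retained live worms.

Near-zero burdens in both vaccinated groups will indicate that clearance does not require CCR2, without excluding other macrophages. Deaths will be interpreted separately, as evidence of a role in surviving infection whose mechanism remains unknown.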